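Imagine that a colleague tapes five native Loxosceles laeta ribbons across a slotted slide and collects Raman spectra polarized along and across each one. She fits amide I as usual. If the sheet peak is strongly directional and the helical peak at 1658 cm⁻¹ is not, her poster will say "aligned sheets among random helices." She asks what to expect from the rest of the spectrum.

She should expect other helix-associated bands to be polarized along this silk even though helical amide I is not, so her caption goes too far. Aligned α- and 3₁-helices might cancel in amide I, or aligned structures such as sheets might contribute to the other bands.

She should calculate P = (I∥ − I⊥)/(I∥ + I⊥) from fitted heights at 1658, 1266 and 1416 cm⁻¹ for every ribbon. Only three near-zero values justify "no detectable helix alignment." If the last two stay polarized when neighboring peak counts and widths change, the poster should say "helix orientation unresolved."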